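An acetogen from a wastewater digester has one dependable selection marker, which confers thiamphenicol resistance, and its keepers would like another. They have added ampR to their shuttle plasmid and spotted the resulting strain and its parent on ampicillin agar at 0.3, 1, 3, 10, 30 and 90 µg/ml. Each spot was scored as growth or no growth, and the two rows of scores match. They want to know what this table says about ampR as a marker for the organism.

Each score records whether a dose exceeds what the cells tolerate. Let C be the lowest concentration that fully inhibits the control, and let M be the highest that supports the marked strain. A dose d selects when C ≤ d ≤ M.

C depends on the drug's potency and persistence in the medium. M also depends on how well the enzyme protects cells there. Changing the drug or medium can move the two limits by different amounts, so every pairing has its own window. A gene needs only one suitable window to be useful, and this table examines just one pairing. It cannot justify rejection.

Spacing matters too. A series rising by a factor r can miss a window whenever M/C is less than r. In *Eubacterium limosum*, where ampR fails on ampicillin agar, the carbenicillin window is roughly 15–25 µg/ml. That fits entirely between plates at 10 and 30. Those limits are approximate and come from one strain, so the acetogen needs its own measurements.

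The procedure follows from this reasoning.

1. Drive ampR from a strong promoter and maintain the plasmid with thiamphenicol, so that weak expression or plasmid loss is unlikely to hide protection.
2. Test carbenicillin as well as ampicillin. This is the essential change, since finer steps cannot reveal a window where none exists.
3. Titrate each at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with marked and control cells on separate halves of every plate.
4. Read C and M. Where both strains stop at one step, add doses in the interval beneath it.
5. Measure both limits again in broth.
6. Plate fresh transformants inside any window, alongside a no-DNA control, and verify the plasmid in the colonies. Crowded spots can exaggerate M.
7. State a verdict for each pairing, leaving untested ones open. If all fail, try another gene against the same drugs.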